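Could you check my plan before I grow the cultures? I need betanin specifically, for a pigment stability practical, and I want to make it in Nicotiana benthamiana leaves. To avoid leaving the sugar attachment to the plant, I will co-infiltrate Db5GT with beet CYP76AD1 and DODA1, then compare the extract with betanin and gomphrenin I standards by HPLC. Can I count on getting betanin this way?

Yes. With Db5GT in the mix, betanin is the main betacyanin in these leaves, and usually the only one. Including that 5-O-glucosyltransferase is the choice that matters most. The two beet genes alone give much less betacyanin, and it is mainly the 6-O-glucoside, gomphrenin I.

Drive all three genes from the 35S promoter and dilute the Agrobacterium cultures to OD600 0.2. Infiltrate a few separate leaves without Db5GT for comparison, and keep them out of the harvest for your practical.

For the HPLC, use an RP18 column and a 20-minute gradient of 2–22% acetonitrile in 0.1% formic acid, flowing at 0.6 ml/min. This separates your two standards. You are right to use them, since both compounds absorb maximally at 538 nm and give m/z 551.1, and neither reading tells them apart. Expect the three-gene peak at the retention time of betanin and the weak two-gene peak at that of gomphrenin I.

Go ahead as planned, and prepare the class material from the three-gene leaves.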